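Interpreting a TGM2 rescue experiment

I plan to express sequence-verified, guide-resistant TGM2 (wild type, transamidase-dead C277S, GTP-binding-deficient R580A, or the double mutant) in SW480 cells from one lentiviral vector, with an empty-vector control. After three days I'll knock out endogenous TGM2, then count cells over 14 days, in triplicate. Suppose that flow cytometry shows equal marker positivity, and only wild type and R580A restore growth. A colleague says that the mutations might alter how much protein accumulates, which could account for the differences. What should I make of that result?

Equal marker positivity shows comparable transduction, though it does not measure TGM2 protein. For abundance to explain this pattern, C277S would have to push the protein below the level needed for rescue. That is unlikely, because it swaps one sulfur for oxygen at the catalytic residue, removing activity while largely preserving the fold, and lentiviral expression usually leaves a margin. R580A, which favours a different conformation, rescues anyway. A routine TGM2 blot would document the levels for your colleague.

Rescue is lost whenever the catalytic cysteine is lost, so the best reading is that growth requires TGM2's transamidase active site, while normal GTP binding is dispensable.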